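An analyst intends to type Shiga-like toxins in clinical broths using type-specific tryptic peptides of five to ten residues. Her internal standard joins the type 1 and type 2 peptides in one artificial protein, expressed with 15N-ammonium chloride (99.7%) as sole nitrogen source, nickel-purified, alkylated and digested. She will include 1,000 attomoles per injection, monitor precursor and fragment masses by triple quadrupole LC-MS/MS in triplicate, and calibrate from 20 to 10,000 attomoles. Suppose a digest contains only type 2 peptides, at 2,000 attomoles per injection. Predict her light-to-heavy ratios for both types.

I first need to know what the heavy channels contain. The artificial protein carries both sets of peptides, so with one copy of each and complete digestion, every injection has 1,000 attomoles of each heavy peptide, whichever toxin is in the sample.

Could the standard itself supply a light signal and create a false type 1 result? A tryptic peptide of five to ten residues has at least six nitrogens, and often eight to fifteen. At 99.7% enrichment, the chance of even six all being 14N is 0.003 to the sixth power, below one in a trillion. Roughly 2 to 4% of the molecules will contain a single 14N, but these sit only one mass unit below the fully heavy form. That slightly depletes the heavy peak, although natural 15N depletes the light peak by nearly the same proportion, and calibration absorbs the remainder.

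I also wonder whether such short peptides are separated enough in mass. A shift of at least six daltons means at least three m/z units for a doubly charged precursor, well outside a typical 0.7-unit quadrupole window. The fragments shift too, adding a second filter, so cross-talk should be negligible.

Finally, incomplete cleavage of the artificial protein would lower the heavy signal and raise the ratio. An alkylated string of peptides generally digests readily, though, and calibrating with the same standard digest would correct the calculated amounts for any fixed shortfall.

I therefore predict a light-to-heavy ratio of about 2 for the type 2 peptides, comfortably within the calibrated range. For type 1, I expect essentially zero: clear heavy peaks with only background in the light channels, below the 0.02 ratio of her lowest calibrator. The digest should be typed correctly as type 2 only.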